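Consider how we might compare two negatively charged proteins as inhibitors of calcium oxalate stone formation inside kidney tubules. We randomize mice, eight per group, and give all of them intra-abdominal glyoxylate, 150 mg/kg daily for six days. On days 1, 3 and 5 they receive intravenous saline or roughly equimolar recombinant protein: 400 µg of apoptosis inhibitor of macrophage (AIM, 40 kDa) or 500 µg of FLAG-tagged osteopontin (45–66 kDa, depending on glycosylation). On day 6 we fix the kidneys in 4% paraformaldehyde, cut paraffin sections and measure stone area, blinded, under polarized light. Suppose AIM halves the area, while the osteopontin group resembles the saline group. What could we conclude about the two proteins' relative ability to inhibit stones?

Let's trace the route from the vein to a crystal. Each protein has to survive in plasma, cross the glomerulus and escape proximal tubular uptake. We have roughly matched the injected amounts, at about 10 nmol, but inhibition depends on the concentration of active protein in the lumen.

AIM is compact and is normally kept in the blood by binding to IgM. A 400 µg bolus should exceed that capacity, leaving plenty free to be filtered. Osteopontin is extended and very acidic, which can hinder filtration, although its flexibility helps it through. It is also cleaved by proteases and binds integrins and bone mineral. Some will probably reach the urine, but we cannot assume that it arrives intact in comparable amounts. How big a gap would matter? We are explaining only a twofold effect at one dose, so a severalfold difference in exposure could suffice, and that is quite plausible for such different proteins.

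We should also ask what the injection adds. Injured, crystal-bearing tubules strongly upregulate their own osteopontin and secrete it directly into the lumen, so our saline group already has a substantial supply. Three brief pulses might add little, even if osteopontin is an excellent inhibitor. That is especially true if our recombinant material is poorly phosphorylated, since its phosphates contribute much of its activity against calcium oxalate.

So we can conclude that intravenous AIM reduces crystal burden on this regimen and that this osteopontin preparation does not detectably do so. We cannot rank their intrinsic ability to inhibit stones. To do that, we would blot timed urine samples for full-length AIM and FLAG-osteopontin against standards, and stain sections for each at luminal crystals, using FLAG to distinguish injected from endogenous osteopontin. We would also compare both preparations at matched concentrations in crystal growth and aggregation assays.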